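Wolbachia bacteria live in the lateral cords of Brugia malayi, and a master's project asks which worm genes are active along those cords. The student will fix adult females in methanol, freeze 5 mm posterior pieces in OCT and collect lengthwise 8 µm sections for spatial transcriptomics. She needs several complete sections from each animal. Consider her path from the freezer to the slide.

**Why not simply align the block face and cut?**
That can give usable data, but intact lengthwise sections can be hard to get, probably because the thin worm sits slightly tilted.

**What helps, and at what cost to RNA?**
Re-embedding makes intact sections of these fixed worms easier to obtain, a gain based on bench experience and not on counts. RNA integrity stays about the same.

**What should she do with each piece?**
She should lay it on flattened OCT on the cryostat chuck, cover it with fresh OCT, freeze it and then section it.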